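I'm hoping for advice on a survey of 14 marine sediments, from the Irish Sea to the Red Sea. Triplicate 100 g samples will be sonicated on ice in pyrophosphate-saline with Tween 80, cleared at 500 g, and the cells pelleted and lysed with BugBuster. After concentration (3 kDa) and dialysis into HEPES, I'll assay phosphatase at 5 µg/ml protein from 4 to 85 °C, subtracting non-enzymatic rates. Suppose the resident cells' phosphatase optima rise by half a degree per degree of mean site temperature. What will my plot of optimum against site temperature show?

Let's ask what differs between these extracts besides site temperature. Clay, carbonate and organic content will change how many cells we recover, and BugBuster lyses some cells better than others. But we assay equal protein and read the position of each curve's peak. A lower yield or a smaller share of phosphatase changes its height without moving it.

Selective recovery could move the peak if we collected an unrepresentative set of enzymes. Our sites probably span roughly 15 to 20 °C, giving a true spread in optima of about 8 to 10 °C. To erase that, extraction would need a bias of similar size running systematically against site temperature. With mixed communities and one cold procedure, a few degrees of scatter is much likelier.

We should also remember that HEPES loses roughly 0.014 pH units per degree, which can shift an apparent optimum. All extracts experience the same drift, so it mostly gives a shared offset, and adjusting pH at each assay temperature removes it.

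We should see a rising, roughly linear plot with a slope near 0.5 and some scatter, with Red Sea optima roughly 8 to 10 °C above Irish Sea ones. The optima will probably lie well above the site temperatures, as is usual in short enzyme assays.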